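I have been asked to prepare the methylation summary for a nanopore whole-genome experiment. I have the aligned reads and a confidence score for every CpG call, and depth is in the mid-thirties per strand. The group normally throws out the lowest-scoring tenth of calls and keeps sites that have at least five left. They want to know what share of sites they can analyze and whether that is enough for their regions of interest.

A quick Poisson calculation would promise under 1% extra dropout, when the loss in CpG islands could be near 10%. It assumes calls fail at random, but the caller probably finds some sites ambiguous in nearly every read. Assuming a higher average failure rate would miss them, and deeper sequencing may rescue few. They also seem to be mostly unmethylated, so my averages could run high.

If I had no reads yet, I would budget a tenth of island sites on top of ordinary coverage losses. Since I have reads, I can count.

First I'll fix one confidence threshold for the whole genome and record total calls N and passing calls V at each site, treating strands as the final analysis will.

Next I'll group sites into islands, GC-content bins, and CpG-rich and CpG-poor promoters, divided at an observed-to-expected CpG ratio of 0.6. In each group, filter dropout is count(N ≥ 5 and V < 5) over all its sites. Sites with N < 5 get their own column. Power then comes from the observed distribution of V in the target regions.

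Among survivors, I'll flag those where (N − V)/N exceeds the genome-wide discard fraction, here 0.10. Plenty will cross that line by chance, but the group can be less accurate, so I'll repeat the analysis without it.

If the losses matter, I'll try a looser threshold or another caller. I can't assume that switching the filter off is safe. Where bisulfite data exist, I'll examine lost, flagged and unflagged sites separately, because comparing only shared sites conceals the dropout.

The 10% figure has narrow support and needs remeasuring for other models, chemistries or pooled strands. I would only trust random thinning if my per-site failure counts looked binomial.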